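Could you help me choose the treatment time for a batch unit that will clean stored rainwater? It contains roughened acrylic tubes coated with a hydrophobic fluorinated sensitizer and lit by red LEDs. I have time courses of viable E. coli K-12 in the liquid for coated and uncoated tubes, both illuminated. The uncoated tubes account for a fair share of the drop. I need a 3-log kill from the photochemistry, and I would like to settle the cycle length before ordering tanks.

A hasty calculation could give you too long a cycle and oversized tanks. It would subtract the uncoated curve, although a fluorinated coating like yours can nearly remove the cell loss that rough acrylic causes. If you deduct 0.3 log from a true 1-log kill, your predicted time grows by about 40%. Establish the baseline before fitting a rate.

1. Repeat the time courses with coated and uncoated tubes, each with LEDs on and off, at least in triplicate. Keep roughness, packing, aeration, temperature and sampling identical.
2. Express each sample as L = log10(starting count / current count).
3. Inspect the uncoated pair. Agreement points to the acrylic, and an excess with LEDs on points to light or heat damage.
4. At each time, calculate P = [L(coated, on) − L(coated, off)] − [L(uncoated, on) − L(uncoated, off)], assuming independent losses. If the coated tubes lose almost nothing unlit and the uncoated pair agree, P is essentially your whole observed reduction. Record the uncoated loss separately.
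5. If unlit coated tubes lose many cells, or you must rule out attachment triggered by light, recover and plate attached cells and use total survivors.
6. Illuminate buffer in which coated tubes have soaked, adding uric acid as a singlet oxygen probe. Leached dye could give you a rate that will not last.
7. Plot P against time. If it is linear with slope k, your cycle is 3/k. Confirm this with a full-length run.
8. Preserve the channel width and mixing when scaling up. Passive cells diffuse only about 85 µm in two hours, from √(2Dt) with D near 5 × 10⁻¹³ m²/s, so their arrival at the wall can limit the rate.

Support for reduced adhesion comes from just one strain and coating in buffer. Measure the unlit coated loss again in real rainwater and after fouling, before you order.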